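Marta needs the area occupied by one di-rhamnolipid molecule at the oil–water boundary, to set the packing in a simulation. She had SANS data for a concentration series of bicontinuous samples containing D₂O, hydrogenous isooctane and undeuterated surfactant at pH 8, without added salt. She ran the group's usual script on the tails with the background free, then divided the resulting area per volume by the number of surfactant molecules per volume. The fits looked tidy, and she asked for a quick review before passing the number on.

The molecular area should not go into the simulation yet, because it inherits any error in S/V. Salt-free, deprotonated di-rhamnolipid can give a shoulder across the entire high-q range, leaving no valid Porod region. The script will still return an area, possibly too large by about half, and the simulated film would then be too sparsely packed. Marta should redo the analysis as follows.

1. Fit the peaks alone with the Teubner–Strey model. The period d and correlation length ξ are the safest outputs, though multiple scattering can depress ξ.

2. Pin down the incoherent background independently, since a free background can swallow excess signal. Subtract it and make a trial fit of I = Kq⁻⁴exp(−q²t²).

3. Plot q⁴exp(q²t²)I against q. This is the deciding step. A hump or rise that persists for all plausible backgrounds and t values means the model has failed, and choosing a narrower range does not rescue it.

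4. Calculate Q = ∫q²I dq identically for every sample, then S/V = πφ(1−φ)K/Q, with φ the oil fraction of oil plus water.

5. Compare (d/2)(S/V)/[φ(1−φ)] with the expected 6–7. A higher figure points to inflation. Agreement with K/(2πΔρ²) offers no reassurance, since it uses the same K.

6. Plot log d against log S/V, leaving pronounced shoulders out of the fit, and look for a slope of −1.

If there is a plateau, she can quote apparent areas and roughness. If not, she should withhold t and the tail-derived molecular area. She could instead divide 14φ(1−φ)/d by the number density of interfacial surfactant, label the result model-dependent, and test the simulation's sensitivity to it. A salted or lower-pH sample would help diagnosis, but its area is different and cannot be borrowed.

Extra scattering from hydrated headgroups is the likely cause of the bias, but this is untested. Assigning any shoulder would require contrast variation.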